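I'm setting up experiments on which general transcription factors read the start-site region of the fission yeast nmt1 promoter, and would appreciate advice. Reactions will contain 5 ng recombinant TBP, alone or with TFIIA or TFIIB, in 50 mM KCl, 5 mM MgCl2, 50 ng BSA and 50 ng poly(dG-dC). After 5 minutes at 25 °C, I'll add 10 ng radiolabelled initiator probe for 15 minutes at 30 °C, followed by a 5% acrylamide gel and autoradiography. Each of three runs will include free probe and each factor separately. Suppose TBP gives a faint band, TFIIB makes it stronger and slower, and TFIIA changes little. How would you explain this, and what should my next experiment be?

The likeliest explanation is that TBP binds the probe weakly and TFIIB joins and stabilises it, forming a TBP–TFIIB–DNA complex. Your next experiment should be a competition gel shift to test whether that complex depends on the initiator sequence.

TFIIB contacts both TBP and the DNA flanking it. Its added mass slows the complex, and slower dissociation lets more survive electrophoresis, giving a stronger band. Provided the TFIIB-only lane is blank at that position, this points to cooperative assembly. TFIIA may simply not stabilise TBP on this probe under these conditions, although you would need to see it work on a TATA probe before concluding much.

The shift alone cannot tell you that either protein reads the start site. TBP binds many AT-rich sequences, TFIIB can stabilise it there too, and poly(dG-dC) competes poorly for that kind of binding. Check first that your probe excludes the nmt1 TATA box.

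Then challenge the TBP–TFIIB reaction with roughly 10-, 30- and 100-fold molar excesses of unlabelled wild-type probe, an initiator mutant, and unrelated DNA of matched length and AT content, adding each together with the labelled probe. Run the labelled mutant alongside. If the wild type competes much better and the mutant shifts poorly, binding depends on the initiator, and site-specific crosslinking can identify which protein touches it. If all three compete equally, you are seeing general DNA binding stabilised by TFIIB.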